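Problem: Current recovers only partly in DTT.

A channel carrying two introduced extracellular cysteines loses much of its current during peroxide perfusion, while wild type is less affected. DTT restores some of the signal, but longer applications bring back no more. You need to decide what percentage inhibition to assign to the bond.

Such traces can arise when peroxide both links cysteines and irreversibly oxidizes unpaired ones. Wild-type normalization counts both losses as linking, inflating the answer.

Test each single mutant for DTT-resistant inhibition exceeding wild type's. If you find it, switch to fresh cells and apply 1 µM copper sulfate for about 40 seconds, which can link the pair while sparing controls. Use that inhibition if it survives washing and reverses after one minute in 10 mM DTT. Support comes from only one pair, so confirm that copper leaves wild type and both single mutants unaffected.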